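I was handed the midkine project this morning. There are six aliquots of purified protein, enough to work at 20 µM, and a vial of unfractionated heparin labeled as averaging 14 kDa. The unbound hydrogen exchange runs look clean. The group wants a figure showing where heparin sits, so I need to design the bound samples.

My instinct is to saturate, but these chains each catch several proteins. Even 1:1 could make everything look protected and cost me peptides. I'll start at five proteins per chain: 20 µM × 14 kDa / (1000 × 5) gives 0.056 mg/mL heparin. Beside it I'll run 2:1 and no heparin, including a 15-second label because local protection may fade quickly. I'll keep the smallest dose with a repeatable, confined footprint and good coverage. Evidence for 5:1 is sparse and conflicting, so I'll check those deuterated spectra before committing the remaining aliquots.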